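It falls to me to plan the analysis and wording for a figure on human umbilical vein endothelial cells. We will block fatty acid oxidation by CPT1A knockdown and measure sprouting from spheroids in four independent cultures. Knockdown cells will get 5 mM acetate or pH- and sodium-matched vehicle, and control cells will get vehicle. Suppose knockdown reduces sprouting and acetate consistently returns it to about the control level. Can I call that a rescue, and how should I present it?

The detail that matters is that sprouting comes back. Acetate add-backs become hard to read when they fail. In mouse airway cultures, 5 mM acetate suppresses differentiation markers on its own, even at adjusted pH, so its harm could cover up its help. The response is not the same in every lab or system, and anyone facing a failed rescue should check acetate alone on their readout and try a lower dose if it interferes.

In the outcome I am planning for, the benefit is in plain view. Whatever else acetate might be doing, it has not concealed the recovery. These are also endothelial cells, where acetate is known to counter loss of fatty acid oxidation. I have no reason to hold the figure for a search through lower doses, and the ordinary analysis will do.

First, I will confirm that CPT1A is knocked down to a similar extent with and without acetate, as I would for any add-back.

Second, I will have the images scored blind for total sprout length per spheroid. I will average spheroids within each culture, so that the sample size is four.

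Third, I will compare knockdown with control to establish the defect, and knockdown plus acetate with knockdown plus vehicle to establish the recovery. Both comparisons will be paired by culture and given with confidence intervals. The matched vehicle already accounts for sodium and pH.

Fourth, I will plot all three groups with each culture visible, and put the dose and exposure time in the legend.

Finally, I will keep the wording to what we measure. Recovery fits the idea that acetate replaces acetyl-CoA normally supplied by fat, and the figure needs no claim about which downstream process uses it.

If the data come out as supposed, I will title the panel "Acetate rescues sprouting after CPT1A knockdown" and send it to my coauthors.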